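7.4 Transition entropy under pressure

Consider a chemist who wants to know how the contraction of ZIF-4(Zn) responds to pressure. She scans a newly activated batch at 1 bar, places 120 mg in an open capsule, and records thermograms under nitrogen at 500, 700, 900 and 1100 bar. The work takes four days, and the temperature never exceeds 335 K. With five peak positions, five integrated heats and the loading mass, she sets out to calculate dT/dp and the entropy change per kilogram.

A line through all five points would assume that the substance stayed the same throughout. Nitrogen, however, enters the pores and can alter ZIF-4 lastingly within hours, far below the conditions quoted for amorphization or recrystallization. The ambient transition rises by tens of kelvin, and half or more of the mass may stop transforming. Much of that becomes a dense polymorph, which evacuation is unlikely to restore.

Her essential task is therefore to characterize the recovered powder as she would an unfamiliar solid. She searches a broad temperature range at 1 bar for a small, displaced peak. She then obtains fractions of total mass by quantitative diffraction above and below it, and calculates:

f = 1 − w(dense) − w(untransformed)

ΔS(active) = ΔS(total)/f

If f were 0.5, the active value would be twice the measured one. She reports both, since the total-mass value is what a calorimeter sees. Inactive matter that escapes quantification makes the corrected figure a lower bound. Nor should she expect the correction to recover the fresh value, because the crystals that still switch have also changed.

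Two controls support this analysis. Calorimetry and diffraction on fresh powder reveal what fraction never transformed, and particle sizing helps explain it, since grains well above 20 μm may not switch. Fresh portions exposed for lengthening periods, then rescanned at 1 bar, show when the change levels off, which takes roughly a day near 1 kbar.

The recovered scan is the proper companion to her pressure data, but only pressurized points enter the slope, because decompression probably releases some nitrogen. She compares that slope with Δv/ΔS(active), where Δv is the specific volume change, and her isobaric heats with isothermal sweeps. She repeats the checks before reuse, as fading heat at a nearly constant slope suggests further deactivation.

Studying the empty framework would instead require fresh powder in a non-penetrating liquid such as silicone oil. The role of retained nitrogen is inferred, and other gases or frameworks need their own exposure series.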